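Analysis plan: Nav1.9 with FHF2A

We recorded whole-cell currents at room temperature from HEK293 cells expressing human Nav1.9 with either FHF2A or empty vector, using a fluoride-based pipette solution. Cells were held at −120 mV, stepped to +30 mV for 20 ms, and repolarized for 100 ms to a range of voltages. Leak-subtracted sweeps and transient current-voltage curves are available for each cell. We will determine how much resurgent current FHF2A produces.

We will measure early, because FHF-mediated resurgence peaks about 2 ms after repolarization. Using normalized overlays, we will fix a window that opens once empty-vector tails have largely decayed, at 4 ms or sooner if possible, and closes before the slow current develops. Percent resurgence will be 100 × (largest inward current in that window)/(peak transient current near −30 mV).

The sustained current that grows over tens of milliseconds needs no FHF, is probably window current, and will be reported separately. A whole-step maximum could mistake it for resurgence, and subtracting it would understate resurgence.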